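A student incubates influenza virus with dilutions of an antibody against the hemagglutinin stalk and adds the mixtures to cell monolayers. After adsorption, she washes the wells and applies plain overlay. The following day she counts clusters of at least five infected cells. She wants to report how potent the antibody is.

**Why might her result understate potency?**

Clusters require spread as well as entry. Stalk antibodies can block spread, but hers was absent while it happened, which can inflate the EC50 roughly tenfold.

**What should she change?**

She should include each antibody dilution in the overlay, at full final concentration, until fixation.

**Which step might she safely omit?**

Preincubation may be unnecessary. The evidence is narrow, so she should first confirm, in triplicate, that overlay-only dosing gives the same EC50 as having antibody present throughout.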